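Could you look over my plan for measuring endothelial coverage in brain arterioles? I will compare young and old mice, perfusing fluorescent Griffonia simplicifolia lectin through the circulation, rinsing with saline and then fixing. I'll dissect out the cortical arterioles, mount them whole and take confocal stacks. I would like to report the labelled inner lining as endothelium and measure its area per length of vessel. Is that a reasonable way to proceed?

Your lectin reaches intact mouse vessels through the lumen, where it meets the endothelial surface directly. That is an established way of labelling the lining, and your images will also show where in the wall the signal lies.

The case that calls for care is a suspension of rat brain arterioles, dissociated with Liberase TM and trypsin and stained in buffer containing EDTA. There the lectin labels smooth muscle and leaves endothelium unstained. Labs disagree on that result, so anyone using such digests should check theirs against CD31. The cause could be the species, or it could be the enzymes or buffer. Neither possibility touches your experiment, since you are labelling mouse vessels without digestion or EDTA.

Keep the lectin dose, perfusion pressure and rinse time the same in both age groups. Image a vessel without lectin from each group to set the background, hold the microscope settings constant, and average the vessels within each animal. Go ahead and report the labelled lining as endothelium.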